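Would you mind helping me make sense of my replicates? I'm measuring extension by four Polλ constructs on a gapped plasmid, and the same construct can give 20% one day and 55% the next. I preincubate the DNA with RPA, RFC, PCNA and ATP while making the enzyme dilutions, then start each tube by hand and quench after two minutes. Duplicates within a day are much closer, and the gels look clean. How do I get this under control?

My best bet is that your preincubation varies, because it lasts as long as the dilutions take. RFC consumes ATP throughout, and proteins can lose activity while warm, so the amount of loaded PCNA may differ each day. Duplicates share that history and would still agree.

I would tackle the possible causes in this order.

1. Fix the loading time. Have everything else ready first, then give each tube the same preincubation, say five minutes at reaction temperature, staggering loading, starts and quenches by 20 or 30 seconds.
2. Standardise the enzyme dilutions, which are a close second suspect because dilute polymerase sticks to plastic and loses activity. Use single-use aliquots, low-binding tubes and cold buffer containing 0.1 mg/ml BSA, 10% glycerol and 1 mM fresh DTT. Pipette at least 2 µl, and keep the time on ice short and constant.
3. Remove variation in shared reagents. Aliquot RFC, ATP and dNTPs, and use one plasmid preparation, since the fraction that is properly gapped varies between batches.
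4. Check the temperature in a dummy tube, because a few degrees matter in a two-minute reaction.

To tell these apart in one afternoon, test one construct after 2, 5, 15 and 30 minutes of preincubation, timed so that all receive the same enzyme dilution at about the same moment. Alongside, test three independent dilutions with a five-minute preincubation. A trend with time implicates loading, while scatter between dilutions implicates enzyme handling. If both are tight, compare old and fresh reagents, starting with RFC and ATP.

Your existing gels may help too. If all four constructs rise and fall together, suspect the shared mix, whereas independent swings point to the dilutions.

For the final comparison, run all four together on at least three days, rotating their order and sampling at 0.5, 1, 2 and 4 minutes. If some daily variation remains, report initial rates relative to a same-day reference construct, alongside the raw values.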